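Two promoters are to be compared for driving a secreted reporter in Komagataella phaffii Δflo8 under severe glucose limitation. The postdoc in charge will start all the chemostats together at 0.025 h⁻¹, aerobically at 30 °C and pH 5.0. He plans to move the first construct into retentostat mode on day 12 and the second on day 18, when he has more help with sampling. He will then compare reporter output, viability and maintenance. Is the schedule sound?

The schedule confounds promoter with chemostat duration. In secreting K. phaffii Δflo8, the 18-day wait by itself nearly doubles retentostat maintenance compared with 12 days, and it depresses viability and biomass yield, even though both waits exceed five volume changes. An effect on protein output is not established, but the second promoter would be blamed for a cost that came from waiting. He should inoculate the second construct six days later and switch every culture after about 12 days of chemostat, which keeps his sampling help and makes the comparison fair.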